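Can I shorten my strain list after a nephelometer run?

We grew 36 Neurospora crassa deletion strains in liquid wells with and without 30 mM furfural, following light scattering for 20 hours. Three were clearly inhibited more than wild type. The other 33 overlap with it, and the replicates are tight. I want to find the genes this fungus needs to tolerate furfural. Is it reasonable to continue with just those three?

Keep all 36 for now. Like absorbance, scattering follows early submerged growth, where a strain that struggles on furfural agar can look normal. Test everything in liquid and on agar at 0, 30 and 60 mM, in triplicate. Score germination, lag and several days of radial extension separately. Divide each mutant's treated/untreated extension ratio by wild type's. Values reproducibly below one, beyond wild-type scatter, indicate sensitivity. Drop only strains that pass every measure in both formats. How often liquid misses hits is unknown, so compare your two lists.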